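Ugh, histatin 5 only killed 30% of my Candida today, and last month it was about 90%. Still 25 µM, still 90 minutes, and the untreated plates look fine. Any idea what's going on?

My first bet is less active peptide in the tube, since histatin 5 can be lost to adsorption or degradation in stored stocks. Try an untouched aliquot or fresh vial, using low-binding tubes.

Next is salt or medium carryover, which strongly inhibits killing while leaving controls healthy. Wash the cells twice in fresh 10 mM sodium phosphate, pH 7.4. The cells matter too: dense inocula and stationary or poorly aerated cultures can reduce killing, so use counted, log-phase cells. Compare today's untreated counts with last month's for a quick clue.

Then test old and fresh peptide in old and fresh buffer on one culture. If all four are weak, restreak Candida from the freezer and run 6 to 50 µM.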